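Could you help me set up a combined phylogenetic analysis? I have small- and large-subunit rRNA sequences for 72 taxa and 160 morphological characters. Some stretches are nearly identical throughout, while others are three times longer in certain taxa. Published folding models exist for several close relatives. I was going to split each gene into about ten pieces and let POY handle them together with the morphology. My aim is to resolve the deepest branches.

Those folding models should decide what POY may move. With whole pieces left free, it can rearrange nucleotides around the morphological tree and mask real conflict, even with all costs equal.

First, align against the models and import confidently homologous regions, with their gaps, using the prealigned option. Next, make each uncertain region a separate unaligned fragment, never pooling non-homologous helices. Then search these jointly with morphology.

Evidence for this approach is limited and concerns stability rather than accuracy, so check whether strong molecules-only clades survive the addition of morphology.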